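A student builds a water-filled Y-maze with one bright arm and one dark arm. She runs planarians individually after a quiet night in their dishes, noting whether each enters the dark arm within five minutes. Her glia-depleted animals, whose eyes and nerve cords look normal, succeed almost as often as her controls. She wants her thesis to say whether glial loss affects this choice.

Question 1. Why is it too early to conclude that the loss is harmless?

She has tested only rested animals. Glia-depleted worms can avoid light well in that state but become slow or unsuccessful after lengthy stimulation. Changing the arena to a maze does not remove that blind spot.

Question 2. What should she do next?

She should run both groups through the maze, shake them continuously for 20 minutes at 50 to 100 rpm beneath an LED lamp 25 to 30 centimeters away, and rerun them without a rest. A momentary startle may not impose enough load. Water temperature and transfer delays must stay constant. The evidence is sparse and comes from gradients, so she should verify that challenged controls still solve her maze.

Question 3. Which result would reveal a hidden impairment?

The success rate would fall further in depleted worms than in controls. She should compare those two changes directly, accounting for repeated runs and batches and counting worms that never choose as failures. Recording arrival times will also reveal delays among those that succeed.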